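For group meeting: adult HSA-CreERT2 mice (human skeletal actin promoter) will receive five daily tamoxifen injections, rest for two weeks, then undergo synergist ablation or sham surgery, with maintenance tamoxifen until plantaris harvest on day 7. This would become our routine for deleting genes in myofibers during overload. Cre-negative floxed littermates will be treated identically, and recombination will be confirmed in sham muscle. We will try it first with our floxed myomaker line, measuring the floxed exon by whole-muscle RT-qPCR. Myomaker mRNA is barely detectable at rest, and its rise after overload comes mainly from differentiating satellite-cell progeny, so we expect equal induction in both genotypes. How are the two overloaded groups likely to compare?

Equal induction requires that the cells making myomaker after overload keep their floxed exon. Your initial injections should allow that, because quiescent satellite cells do not appreciably express skeletal actin, and two weeks should clear most of the tamoxifen. Identically treated littermates also cover the drug's own effects on the response.

The maintenance dosing is harder to dismiss. Satellite-cell progeny turn on skeletal actin as they differentiate, so they should begin making CreERT2 around the time they express myomaker, with tamoxifen available to activate it. Even nuclei that escape before fusion then enter a fiber already containing CreERT2. Deletion can therefore extend to the very population you expect to be spared, although findings on this vary from lab to lab.

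Could induction still look equal? It could if most of the day 7 transcript comes from cells that have only just differentiated, or persists after their DNA recombines. That should preserve some signal, but several days of differentiation and fusion give ample opportunity for loss. Confirming recombination in sham muscle cannot settle this, since its satellite cells are mostly quiescent.

A reduction would also be easy to misread. It would look like evidence that existing myofibers supply much of the induced myomaker, yet deletion in satellite-cell progeny would give the same whole-muscle result. That ambiguity would carry over to other genes studied with this routine.

I therefore expect myomaker to rise in both overloaded groups, but less in the Cre-positive mice, by an amount that depends on how quickly recombination occurs. For a routine aimed at existing myofibers, keep the five injections and two-week rest, and omit the maintenance tamoxifen. Deletion in the original myonuclei is already permanent.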